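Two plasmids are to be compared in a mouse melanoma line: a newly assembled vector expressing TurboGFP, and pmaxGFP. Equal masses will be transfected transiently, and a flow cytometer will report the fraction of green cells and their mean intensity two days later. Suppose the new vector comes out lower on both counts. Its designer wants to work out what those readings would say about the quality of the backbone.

Begin with one cell. As a simple model, write its measured fluorescence as F = A + N × E × R. Here A is autofluorescence, N is the number of plasmid copies available for expression, E is the expression the backbone drives per copy, and R is the detected signal the reporter gives per unit of expression.

Next, add the gate. The instrument calls a cell positive when F exceeds a threshold T, chosen from nonfluorescent cells. Percent positive is therefore the share of cells for which N × E × R exceeds T − A. This differs from the share containing DNA, because cells with a small product stay below the gate.

Now change only R. Lowering it dims every expressing cell and drops those near the threshold into the negative count, although delivery and backbone are unchanged. The percentage is thus sensitive to brightness wherever the positive population runs into the negative one.

Reporter choice has this practical consequence: in transiently transfected mammalian cells, substituting TurboGFP for the kit GFP reduces both intensity and percent positive. A smaller R is the probable explanation. The proposed experiment changes backbone and reporter together, so its readings cannot assign the deficit to either.

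To isolate the backbone, R must be the same on both sides. An identical insert achieves this without any need to measure R or know what determines it. The procedure follows:

1. Replace TurboGFP in the new vector with the exact pmaxGFP insert.
2. Transfect this construct, pmaxGFP and a nonfluorescent plasmid in parallel, with equal DNA and reagent amounts.
3. At 48 hours, gate intact cells and fix T from the nonfluorescent sample.
4. Record the percentage above T and the mean intensity of those cells.

Any gap that remains belongs to the vector. The designer should grade the backbone on this matched pair and trace a remaining deficit by testing the promoter and intron first.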